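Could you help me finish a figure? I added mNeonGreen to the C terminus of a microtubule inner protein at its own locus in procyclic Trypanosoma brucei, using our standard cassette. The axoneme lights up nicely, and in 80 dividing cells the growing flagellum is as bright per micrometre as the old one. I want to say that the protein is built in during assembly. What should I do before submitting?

Make an N-terminal mNeonGreen line that keeps the native 3′ untranslated region (UTR). Your result so far describes only the fusion. C-terminal tagging can erase a late protein's enrichment in the old flagellum while preserving axonemal localisation, possibly by replacing that regulatory UTR or disturbing protein interactions. How often this happens is unknown, and more cells cannot exclude it.

In both lines, divide new by old background-subtracted intensity per micrometre. Ratios near one in both support your claim. If only the N-terminal fusion favours the old flagellum, suspect late addition and check wild-type cells with an antibody.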